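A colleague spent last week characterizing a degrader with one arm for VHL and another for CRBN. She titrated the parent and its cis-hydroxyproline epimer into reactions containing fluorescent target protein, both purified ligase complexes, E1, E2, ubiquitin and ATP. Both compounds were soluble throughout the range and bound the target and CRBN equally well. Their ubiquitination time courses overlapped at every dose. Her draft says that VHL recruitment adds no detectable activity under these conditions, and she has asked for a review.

Most people would begin by laying the epimer's curves over the parent's and reading any gap as the benefit of the VHL arm. That is what she did, and it is sound for this experiment.

The same comparison can mislead in intact cells. There, a change at one stereocenter may alter uptake or accumulation, and a better-exposed epimer can do enough extra work through CRBN to hide the loss of VHL. Her reactions contain purified proteins in solution. With no membrane to cross and no compartment to accumulate in, she sets the exposure with her pipette. Knockout lines and measurements of cellular availability are unnecessary for her claim.

She can finish the analysis in the usual way.

1. Quantify the ubiquitinated fraction of target in each lane, and subtract the signal from the matching reaction without compound.

2. Fit a slope to the early, linear part of each time course. Late points can converge simply because the substrate is running out.

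3. Plot initial rate against concentration for both compounds. Estimate the maximal rate and half-maximal concentration, leaving out high doses where a hook effect appears.

4. Calculate the epimer-to-parent ratio for both quantities, with confidence intervals from independent reactions. These intervals show how large a benefit could have escaped detection.

5. Include the routine activity control for each enzyme preparation, such as a known single-ligase degrader with its substrate, to show that both complexes were working.

If the ratios are close to one and the controls behave, her sentence can stand. She should list the ligase concentrations alongside it, because a different balance of enzymes could give a different answer. Her wording already confines the conclusion to these reaction conditions, and I would approve it.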